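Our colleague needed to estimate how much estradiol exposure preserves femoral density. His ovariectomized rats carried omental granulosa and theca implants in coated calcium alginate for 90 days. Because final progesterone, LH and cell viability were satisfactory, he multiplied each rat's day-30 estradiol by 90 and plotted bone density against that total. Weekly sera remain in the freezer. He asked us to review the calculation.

Estradiol from such implants can wane from day 40-60 despite steady progesterone, suppressed gonadotropins and healthy explants. His totals may therefore overstate exposure. He should assay every weekly sample through day 90 and use the area under each rat's curve. Only measurement will settle this, because labs disagree for unknown reasons, and uncoated subcutaneous beads can maintain output. If estradiol alone fell, gel changes, perhaps calcification, rank ahead of luteinization. He should then stain explants for mineral and compare calcium with strontium, a remedy that still has little evidence behind it.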